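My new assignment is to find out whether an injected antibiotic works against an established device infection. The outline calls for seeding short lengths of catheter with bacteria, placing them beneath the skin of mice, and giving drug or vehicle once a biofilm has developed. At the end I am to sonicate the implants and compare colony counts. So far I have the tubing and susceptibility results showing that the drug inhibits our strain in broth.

I should slit every piece into lengthwise halves before adding bacteria, then implant each with its channel facing down against the underlying tissue, in controls too. A buried tube has no blood flowing through it, and it fills with tissue and immune cells. Bacteria inside may escape the drug yet still be released by sonication, so I could dismiss an antibiotic that works. Before closing, I will check that nothing has flipped. How much this helps is uncertain, but I can check by piloting whole and halved pieces with a proven drug.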